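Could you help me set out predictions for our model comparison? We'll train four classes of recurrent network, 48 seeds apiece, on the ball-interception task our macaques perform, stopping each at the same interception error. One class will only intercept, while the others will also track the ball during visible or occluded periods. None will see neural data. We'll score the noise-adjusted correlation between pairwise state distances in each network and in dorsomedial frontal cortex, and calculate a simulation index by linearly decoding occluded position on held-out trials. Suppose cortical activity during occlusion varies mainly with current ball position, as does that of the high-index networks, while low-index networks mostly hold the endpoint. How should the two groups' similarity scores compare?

The similarity score asks whether states that are far apart in cortex are also far apart in a network. If cortical activity varies mainly with current position, two moments will be close when the ball is in the same place and distant when it has moved. High-index networks, as supposed, share that geometry. An endpoint-holding network instead keeps successive moments of one trajectory together, and also groups different paths that finish at the same place.

One concern is that position and endpoint are correlated, especially late in occlusion. To erase the difference, they would have to produce nearly identical distance matrices. Because the ball keeps travelling and paths converge from different directions, they should not. The overlap will probably give low-index networks a positive score and narrow the gap without closing it.

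The decoding step also deserves a look, since a linear readout can recover position from low-variance dimensions that barely affect distances. A high index therefore does not generally guarantee a matching geometry. Here, however, position is stipulated to dominate the high-index networks' activity, so that concern does not apply.

Finally, the routine processing could have side effects. Stopping at equal interception error may leave classes with different amounts of training, which matters for explaining why their representations differ, but does not alter the stated geometries. Noise adjustment uses the same cortical reliability for every network, so it rescales scores without reordering them. Including visible periods could dilute the contrast, but reversing it would require a large opposing advantage that nothing here suggests.

The high-index networks should therefore score higher, most clearly during occlusion, with similarity rising with simulation index across networks. Classes trained to track the hidden ball should mostly sit at the upper end, and interception-only networks lower insofar as they hold the endpoint. This would support a shared representation of current position, although it would not by itself establish an identical mechanism.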